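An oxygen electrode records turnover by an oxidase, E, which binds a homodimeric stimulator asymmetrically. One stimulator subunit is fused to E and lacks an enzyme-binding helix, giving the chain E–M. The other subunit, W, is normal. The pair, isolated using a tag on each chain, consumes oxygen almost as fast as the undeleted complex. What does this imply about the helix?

Losing an enzyme contact can destabilize the pair despite an untouched dimer interface:

2 (E–M·W) ⇌ 2 E–M + W₂.

W₂ is wild type and may stimulate E–M. If a fraction f separates, the rate per enzyme is

v = (1 − f) × v(intact) + f × v(separated).

A high v can thus come from either term, and it identifies v(intact) only when f is negligible. Therefore, run size exclusion with multiangle light scattering on this mutant, at the electrode's temperature and in its buffer. Conclude that the helix is dispensable only if one species of the correct mass persists.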